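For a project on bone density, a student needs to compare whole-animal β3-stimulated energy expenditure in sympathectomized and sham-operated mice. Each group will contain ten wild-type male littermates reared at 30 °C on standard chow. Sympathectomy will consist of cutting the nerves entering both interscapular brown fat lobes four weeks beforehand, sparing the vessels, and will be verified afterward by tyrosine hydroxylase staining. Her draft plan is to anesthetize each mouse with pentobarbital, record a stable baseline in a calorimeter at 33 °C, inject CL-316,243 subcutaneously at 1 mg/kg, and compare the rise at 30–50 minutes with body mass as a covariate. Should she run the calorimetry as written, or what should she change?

The first thing to consider is what the drug reaches. CL-316,243 acts directly on adipocyte β3 receptors, so cutting the nerves does not prevent stimulation. The assay measures the responsiveness that remains after four weeks without innervation. That would be a limitation if she wanted to measure sympathetic drive, but her stated endpoint is β3-stimulated expenditure, which is what this delivers.

Rearing at 30 °C means brown fat receives little sympathetic input in either group, so the difference may be small. Other brown depots and white fat will also contribute to the response, and denervated tissue could become somewhat more sensitive to agonist. However, 1 mg/kg should be near maximal, making a sensitivity shift unimportant, and contributions from other depots properly belong in a whole-animal measurement. Cooling the mice beforehand would change the biological question and could itself affect bone.

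Anesthesia could spoil the measurement if it suppressed thermogenesis, as volatile agents can. Pentobarbital largely preserves the response to a directly acting agonist while removing movement and handling stress. The 33 °C chamber offsets the anesthetized animal's poor temperature control, and the stable baseline gives each mouse its own reference. A subcutaneous dose should be acting strongly by 30–50 minutes, within a workable period of anesthesia. Any small injection artifact is shared by both groups, so this comparison does not need a vehicle arm.

Body mass is a reasonable covariate for chow-fed male littermates and avoids the distortion of dividing by weight. Sparing the vessels guards against ischemic damage masquerading as denervation, while the planned tyrosine hydroxylase staining covers incomplete cuts and regrowth. Ten per group should reveal a large effect, though not necessarily a subtle one.

She should run the calorimetry as written. I am fairly confident that it will give a valid comparison of whole-animal β3-stimulated energy expenditure between these two groups.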